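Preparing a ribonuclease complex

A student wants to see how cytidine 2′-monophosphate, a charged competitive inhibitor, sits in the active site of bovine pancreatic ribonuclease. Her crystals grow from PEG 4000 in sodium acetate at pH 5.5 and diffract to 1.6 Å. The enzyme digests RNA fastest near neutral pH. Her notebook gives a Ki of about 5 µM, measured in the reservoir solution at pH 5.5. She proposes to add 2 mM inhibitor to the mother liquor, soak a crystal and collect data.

She should proceed as proposed. A charged analogue can lose about a hundredfold in potency over 2.5 pH units, so a soak may fail when inhibition was measured at one pH and the crystals sit at another. Her Ki, however, comes from the reservoir solution itself, where binding is already tight. Estimated occupancy is [L]/([L] + Ki) = 2000/2005, or above 99%, although lattice contacts can lower it. She should adjust the inhibitor stock to pH 5.5, soak at 2 mM, retain that concentration in the cryoprotectant and confirm the whole nucleotide in an omit map.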